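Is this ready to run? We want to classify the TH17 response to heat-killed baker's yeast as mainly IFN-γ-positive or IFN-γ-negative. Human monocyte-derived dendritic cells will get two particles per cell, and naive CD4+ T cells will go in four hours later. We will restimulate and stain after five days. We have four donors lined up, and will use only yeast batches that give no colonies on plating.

Best answer: People will warn you about surviving yeast overgrowing the wells, but your plating check addresses that. Look instead at how soon the cells being taught meet their teachers. A stimulated cell releases some products quickly and others much later. A partner that begins differentiating in between can carry the mark of that incomplete mixture for the rest of the experiment.

With curdlan or heat-killed Candida albicans, a few hours of priming leads most IL-17+ cells to make IFN-γ, while two days leaves only a minority doing so. The probable reason is that dectin-1 takes many hours to bring about activation of TGF-β, which suppresses co-production. Your yeast also exposes β-glucan to dectin-1, so I suspect that four hours would push you towards an "IFN-γ-positive" verdict. The evidence is narrow, however, and another yeast needs its own time course.

Before running it, allow for the possibility that a longer wait reverses your classification. Set a 48 h arm and unstimulated controls beside your 4 h arm for each donor. Assay active TGF-β on reporter cells at, say, 4, 8, 16 and 48 h. Put 20 ng/ml active TGF-β1 into a second set of 4 h co-cultures, where the share of IL-17+ cells making IFN-γ should shrink if the same delay operates. If the priming times disagree, report each result with its time attached.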